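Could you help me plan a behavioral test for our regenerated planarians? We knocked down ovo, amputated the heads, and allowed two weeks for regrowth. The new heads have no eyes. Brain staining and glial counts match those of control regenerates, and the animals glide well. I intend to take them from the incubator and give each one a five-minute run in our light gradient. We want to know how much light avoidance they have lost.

Your single run on rested animals suits this question. I would advise differently for worms that had lost glia while keeping their eyes and neurons. Those can navigate almost normally until they have undergone prolonged shaking under light, so they need testing before and after that load. Your animals have normal glial counts and lack the organs that guide ordinary visual phototaxis. That loss is present from the first second of the assay.

Shut out room light and use control regenerates of similar size, cut on the same day. Start each worm at the center and record its position once a minute for five minutes. Retain every animal, whether or not it reaches the dark end.

Estimate the difference in mean position between groups, with a confidence interval, using a model that allows for batches and repeated observations of each worm. Look at speed and heading as well. Normal speed with poorly directed travel would fit a loss of vision, whereas slow travel would suggest an additional movement problem.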